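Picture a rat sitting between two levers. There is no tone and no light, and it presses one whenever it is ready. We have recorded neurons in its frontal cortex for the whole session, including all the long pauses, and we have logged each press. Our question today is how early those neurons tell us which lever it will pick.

Look backward from presses, and even activity useless for forecasting can give steadily rising accuracy. Slow states linger, so that apparent head start measures their relaxation time. We know this from simple models, and you can check it yourself: simulate your neurons' dynamics, let an independent random gate release presses, and decode. Every aligned curve needs that null. Permuting labels won't do, because the selected trials really differ.

For your main analysis, let the clock pick the windows. Using only past activity, forecast left, right or nothing at several horizons. Trust only horizons where lever forecasts beat a neuron-free model on held-out blocks with every pause retained.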